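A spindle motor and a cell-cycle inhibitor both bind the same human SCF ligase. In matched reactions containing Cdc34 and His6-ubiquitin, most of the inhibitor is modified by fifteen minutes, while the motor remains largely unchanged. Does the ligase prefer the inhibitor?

Each observed rate equals the rate with native ubiquitin multiplied by a tag factor. Dividing the motor's rate by the inhibitor's removes that factor only if both proteins share it. They may not, because His6 can sharply slow one substrate and spare another, although how often is unknown. The inhibitor's success thus cannot vouch for the motor's reaction.

Rerun both with equal concentrations of tagged and untagged ubiquitin, changing nothing else. Improvement of the motor alone exposes a biased comparison. Judge preference from the initial ligase-dependent fractional loss of unmodified protein in the untagged reactions.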